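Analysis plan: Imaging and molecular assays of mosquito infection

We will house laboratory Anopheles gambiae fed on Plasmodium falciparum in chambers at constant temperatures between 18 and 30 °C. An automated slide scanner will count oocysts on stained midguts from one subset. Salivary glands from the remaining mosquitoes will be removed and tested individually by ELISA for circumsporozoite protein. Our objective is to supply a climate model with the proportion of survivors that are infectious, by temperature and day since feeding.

Our central parameter will be conversion, C, the probability that a mosquito with oocysts ever acquires gland sporozoites. Even perfect scanner counts cannot capture infections that fail later. Conversion is almost complete at moderate temperatures but drops steeply above 28 °C, so that at 30 °C roughly six in seven established infections may never reach the glands.

We will first define p(t) = O × C × F(t), with O denoting oocyst prevalence and F(t) the proportion of successful infections finished by day t. Mortality will be analysed separately.

After imaging, we will assay 10–60 mosquitoes per chamber daily until positivity plateaus, allowing about two weeks in the hottest chamber and potentially ten or more in the coldest. The extremes will receive larger samples and one-degree spacing.

Scanner and ELISA data will enter one likelihood. Positive oocyst loads will follow a zero-truncated negative binomial with mean parameter μ and dispersion k. ELISA positives will be binomial with probability p(t), using

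F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k],

where G is the gamma cumulative distribution of parasite development times.

Each chamber will be fitted alone first. Those estimates will guide pooled temperature curves, such as one logit-quadratic for O and another for C.

We will check C against plateau ELISA positivity divided by scanner prevalence. Positivity that settles well below O will indicate failed conversion, while positivity that keeps increasing will indicate unfinished development. If a chamber's gland samples are lost, we will borrow C for the same pairing and temperature and propagate the uncertainty in both O and C.

Because evidence for the size of the 30 °C drop is limited, and evidence for a cold decline is weak, we will repeat feeds at both ends. Our estimates will describe sporozoite presence and will not measure transmission per bite. Other species, wild populations and fluctuating temperatures will require new measurements.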